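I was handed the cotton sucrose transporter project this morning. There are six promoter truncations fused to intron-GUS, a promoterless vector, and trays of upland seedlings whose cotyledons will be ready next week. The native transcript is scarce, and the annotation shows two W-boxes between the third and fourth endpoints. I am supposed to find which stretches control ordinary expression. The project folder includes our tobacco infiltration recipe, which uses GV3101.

A scarce transcript suggests a weak promoter, so my biggest risk is calling a fragment inactive when I simply cannot detect it. GV3101 could forfeit about nine tenths of the signal available with LBA4404, and even EHA105 about three quarters. Those estimates are loosely established, but I can check them with the full-length construct. I will start everything in LBA4404.

I will pilot the longest and presumably weakest fragments on days three, four and five, looking for clear separation from background in healthy tissue. Then I need at least three seedlings per construct, with 4-MU per minute per milligram of protein corrected by subtracting the promoterless value in the same strain.

Those W-boxes bother me, though. LBA4404 provokes more wound signaling, so a drop between truncations three and four could just mean losing an infection response. Silwet L-77 would aggravate that, so I will leave it out. If that drop appears, I will retest the pair in EHA105 with 0.01% Tween 20, checking GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings.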